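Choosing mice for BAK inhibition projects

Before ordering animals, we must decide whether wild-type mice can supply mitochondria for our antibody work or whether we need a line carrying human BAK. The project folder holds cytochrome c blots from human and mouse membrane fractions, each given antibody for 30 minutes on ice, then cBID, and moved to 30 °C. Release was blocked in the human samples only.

Hold the order, because the mouse result is inconclusive. A slowly binding ortholog can stay mostly free on ice, and cBID then triggers irreversible release before the antibody catches up. The human control cannot reveal this.

1. Pre-incubate both species with 0.1 mg/mL antibody for 30 minutes at 30 °C **before adding cBID**, keeping a parallel set on ice. This gives binding a head start, which the antibody 14G6 needs with mouse BAK.
2. Add cBID and measure release. Include warmed tubes without cBID, with and without antibody, since heat can activate BAK.
3. Check a portion of each pre-incubation by native gel shift, because binding and protection should rise together.
4. If protection is partial, incubate until binding plateaus, then add more antibody. Time cannot fix low equilibrium occupancy.
5. Choose animals from the warm result. Good inhibition supports using wild-type mitochondria with that pre-incubation, while continued failure favors the humanized line.

This precaution rests on one antibody and two orthologs, but checking ours costs far less than an unnecessary colony.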